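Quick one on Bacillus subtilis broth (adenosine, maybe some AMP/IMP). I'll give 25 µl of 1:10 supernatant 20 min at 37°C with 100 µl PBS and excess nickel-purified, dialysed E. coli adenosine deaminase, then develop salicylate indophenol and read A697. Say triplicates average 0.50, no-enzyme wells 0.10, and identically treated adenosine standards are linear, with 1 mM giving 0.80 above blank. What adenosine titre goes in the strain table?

The enzyme-dependent signal is 0.50 − 0.10 = 0.40. The no-enzyme wells account for ammonium and colour already in the broth, and deamination releases one ammonia per adenosine. Against 0.80 for a 1 mM standard, the diluted sample contains 0.50 mM. Standards and samples undergo the same dilution in the well, so only the initial tenfold dilution needs correcting.

The main question is whether the enzyme also releases ammonia from related compounds, since the blank would not remove that contribution. IMP and inosine have no amino group to lose. AMP has one, but E. coli adenosine deaminase acts on the nucleoside and discriminates strongly against the 5′-phosphate. Appreciable signal from AMP would therefore need a contaminating activity, such as a phosphatase feeding adenosine to the deaminase. A 10% overestimate would require about 0.5 mM of the original broth's AMP to be converted within 20 minutes. That is unlikely with a nickel-purified enzyme, diluted broth and phosphate buffer, which inhibits many phosphatases. Guanosine and cytidine are not meaningful substrates either. Deoxyadenosine is, but there is no reason to expect it at anything near this concentration.

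The enzyme preparation could also bring in ammonium or interfering buffer components that the no-enzyme wells lack. Dialysis should reduce these to a negligible level, and substantial ammonium would show up as a raised intercept in the identically treated standards. The total reading of 0.50 also lies within the demonstrated linear range.

The strain table should list 5.0 mM adenosine in the undiluted supernatant, equivalent to about 1.34 g/L at 267.2 g/mol, as measured by the deaminase assay. No correction for AMP or IMP is warranted.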